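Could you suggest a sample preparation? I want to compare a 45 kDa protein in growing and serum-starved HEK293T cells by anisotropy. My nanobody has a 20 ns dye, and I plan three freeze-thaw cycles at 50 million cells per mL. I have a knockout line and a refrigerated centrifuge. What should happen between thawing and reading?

Your groups may differ in something besides target that enters the readout, and that can manufacture a contrast. Evolution researchers meet this when scoring shared mutations: populations with more short-lived variants look less repeatable, even when their lasting changes agree equally well.

Growing cells generally contain more RNA, and nucleic acids can raise anisotropy, possibly by thickening the lysate. I'd suspect a bias towards more target in your growing cultures.

Spinning until clear won't remove soluble DNA and RNA, so digest them. Use EDTA-free buffer with 5 mM MgCl2, add a Benzonase-type nuclease for 90 minutes at 37 °C, then spin at 20,000 × g for 20 minutes. Check the benefit against knockout lysate incubated without enzyme, and do this before adjusting optics or quoting a detection limit.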